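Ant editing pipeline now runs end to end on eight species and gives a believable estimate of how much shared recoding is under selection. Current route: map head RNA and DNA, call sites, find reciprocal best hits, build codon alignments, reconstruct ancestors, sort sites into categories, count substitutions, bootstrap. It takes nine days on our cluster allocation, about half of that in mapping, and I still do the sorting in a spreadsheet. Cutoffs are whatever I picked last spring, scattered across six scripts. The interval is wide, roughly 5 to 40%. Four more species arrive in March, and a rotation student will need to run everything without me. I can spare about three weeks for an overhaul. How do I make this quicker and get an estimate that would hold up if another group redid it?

Spend the three weeks turning the existing route into one Snakemake or Nextflow workflow, starting with the spreadsheet and cutoffs, which are what another group could not reproduce.

In week one, script the sorting, move every cutoff into one configuration file, pin software in a container and reproduce your current result. If the sorting discards sites that restore an ancestral amino acid as compensatory, then add them back, since ancestry shows only that G was once tolerated. In week two, run species in parallel and cache their BAMs, so March requires only four new mappings. Profile the remaining steps and batch alignments and ancestral reconstruction across genes. Save base counts at all coding adenosines so that changing cutoffs never requires remapping.

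In week three, vary minimum coverage (10, 20 and 30 reads) and editing level (1, 2 and 5%), fixing your primary settings beforehand. Whether shared recoding sites resist replacement by G is disputed, so also drop each species in turn and, separately, vary the rule for calling ancestral editing. Make that call without the tested species, because substitution to G erases evidence of editing. Bootstrap whole genes, match controls for expression and sequence context, and check that shuffled labels give roughly zero. Leave two days for the student to run a small dataset from the README alone.

The wide interval probably reflects few informative substitutions, so inspect the counts per category. If they are small, pool sparse categories and report the uncertainty, because more bootstrap replicates will not narrow it. The new species may help, provided you allow missing data instead of requiring all twelve. Switch to OrthoFinder only if reciprocal best hits are discarding many genes.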